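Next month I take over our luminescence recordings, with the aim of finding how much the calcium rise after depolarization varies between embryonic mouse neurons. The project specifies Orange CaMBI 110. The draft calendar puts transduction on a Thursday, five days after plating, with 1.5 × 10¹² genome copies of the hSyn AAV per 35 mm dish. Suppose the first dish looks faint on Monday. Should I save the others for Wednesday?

Monday is day 4 and Wednesday is day 6, so postponing would carry me past Tuesday, when aggregation is already extensive with this protocol. The overexpressed sensor collects in puncta, and the affected cells are both weakly luminescent and unresponsive. A faint dish therefore needn't be short of sensor, and my first move should be to view it by fluorescence.

If most neurons are evenly filled, I record all the dishes that Monday. I list the punctate ones for exclusion before seeing any responses, supply 100 µM furimazine, take a baseline and depolarize at around 30 mM final potassium. The proportion dropped goes in my report. Keeping those cells would mix their flat traces into the very variation I am trying to describe.

If puncta are everywhere, I start a fresh culture with an earlier session, or get approval for BRIC and 100 µM diphenylterazine, a pairing that avoids the puncta and improves the response size.

I am blocking out all of Monday and giving up the Wednesday slot.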